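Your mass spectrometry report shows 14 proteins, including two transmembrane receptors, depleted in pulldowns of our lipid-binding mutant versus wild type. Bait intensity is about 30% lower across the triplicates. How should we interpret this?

Treat the 14 proteins as candidates until you correct for the lower bait recovery. With 30% less bait, an unchanged interactor would fall to about 0.7 of wild type, a log2 change of roughly -0.5.

Normalise each protein to the bait within each replicate, if that has not already been done, then retest with multiple-testing correction. Proteins that track the bait show no evidence of selective loss, whereas those consistently down a further twofold deserve follow-up. Check that these hits have several unique peptides and do not depend on imputed values.

If the receptors remain depleted, the mutant may simply no longer reach their membrane, or the mutated residues may support receptor association independently of lipid. Check its localisation and confirm by co-IP and western blot with matched bait recovery. Before attributing the loss to lipid binding, test single substitutions for both lipid binding and receptor co-IP, and check whether wild type keeps the receptors after acute lipid depletion.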